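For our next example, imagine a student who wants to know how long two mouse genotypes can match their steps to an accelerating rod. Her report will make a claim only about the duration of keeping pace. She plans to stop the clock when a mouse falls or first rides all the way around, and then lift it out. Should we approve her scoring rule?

We should, and I want you to see why. You may remember that stopping at the first passive rotation can hide a genotype difference. That happens in young adult Myt1l+/- mice on the C57BL/6N background, whose disadvantage emerges mainly after they first cling. If you were asking about their whole ability to remain on the rod, you would need to watch the rest of the trial.

But look at what our student will claim. It concerns only how long a mouse keeps pace. An animal being carried around has already stopped keeping pace. Whether it then hangs on for two seconds or a minute, and whether weight, strength or motivation determines that, her answer stays the same. Including those extra seconds would actually blur her measurement.

So she should define a complete rotation beforehand, use the same acceleration for both groups, and score without knowing the genotypes. She can then report the group difference with a confidence interval. Tell her to go ahead and stop at the first rotation or fall, whichever comes sooner.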